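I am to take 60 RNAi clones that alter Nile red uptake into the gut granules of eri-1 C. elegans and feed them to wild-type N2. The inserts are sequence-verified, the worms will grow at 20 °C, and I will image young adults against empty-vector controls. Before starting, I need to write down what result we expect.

Mislabelled library wells are the usual fear, but the sequencing disposes of that.

What catches my attention is that hits chosen in a sensitised system are moving to an ordinary one, with a measurement that can go up or down. Sensitising can change where a perturbation acts as well as how hard, so its net effect needn't keep its sign. Here eri-1 deepens knockdown and opens up neurons, either of which might produce the opposite of a mild gut knockdown. If I forecast only shrinkage, I will mistake such genes for bad wells.

So I won't treat eri-1 as an amplified N2. My prediction is many weaker effects, plus a separate class of perhaps three or more reversals, possibly large, though that rate rests on thin evidence. I'll run both strains together at matched stages, test two-sided, and call a reversal when the confidence intervals for log2(knockdown/own empty vector) lie on opposite sides of zero. After confirming it, I'll dilute the clone with empty-vector bacteria in eri-1, which should reproduce the N2 direction if depth is responsible. Failing that, I'll compare gut-restricted with neuronal knockdown.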